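A day of dialysis can leave organic acids in digested cereal, for reasons still unknown. When stool bacteria ferment it, subtracting a water control makes those leftovers look freshly produced. In general, a control cannot remove a contribution that arrives only alongside the treatment.

**Worked case**

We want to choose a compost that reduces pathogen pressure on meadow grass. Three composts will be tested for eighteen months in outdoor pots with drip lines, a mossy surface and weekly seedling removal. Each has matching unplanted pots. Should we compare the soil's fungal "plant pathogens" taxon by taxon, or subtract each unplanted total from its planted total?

Subtraction assigns the entire excess to one source, so anything accompanying that source is charged to it. Planting, like adding digest, brings more than intended: shade and moisture change, and mosses and their parasites may follow. Pressure on the grass would be overstated, and a compost that merely discourages moss could win. A starting measurement rescues the fermentation, but would fail here, because moss keeps growing.

Work taxon by taxon. A single fungus, probably hosted by moss, can produce most of a treatment difference in weeded pots while being absent from unplanted ones. Express each taxon's difference between composts as a fraction of the guild's, and check the hosts of the largest contributors. Repeat the comparison without the dominant taxon and specialists on other plants. Call a compost protective only if its advantage lies in plausible pathogens of the grass.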